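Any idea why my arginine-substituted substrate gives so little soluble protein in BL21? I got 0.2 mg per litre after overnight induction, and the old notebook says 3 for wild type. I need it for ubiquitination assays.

My first suspect is poorer folding, since multiple arginine substitutions can make a protein aggregate, followed by rare codons. Induce mutant and wild type side by side in 10 mL cultures and run total, soluble and pellet fractions on a gel. That also tests the old notebook's figure.

- If the mutant is mostly in the pellet, induce at an OD600 of about 0.6 with 0.1 mM IPTG, overnight at 16 to 18 °C, and lyse in 300 to 500 mM NaCl with 10% glycerol. If that fails, try a cleavable MBP or SUMO fusion.
- If there is little even in total lysate, check whether the new arginines use AGA or AGG, which BL21 translates poorly. Use Rosetta 2 or recode to CGT and CGC. This is worth fixing anyway, because lysine can be misincorporated at rare arginine codons, restoring ubiquitination sites.
- If wild type is also poor, use fresh transformants, antibiotic and IPTG, and check lysis and resin binding.

If it stays insoluble, substitute only the lysines you need to test.

You may already have enough, though. At 0.5 µg per reaction, 0.2 mg gives 400 assays. Check that it runs like wild type on gel filtration and still binds the E3, or lost ubiquitination could simply reflect misfolding. Remove any lysine-containing tag too.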